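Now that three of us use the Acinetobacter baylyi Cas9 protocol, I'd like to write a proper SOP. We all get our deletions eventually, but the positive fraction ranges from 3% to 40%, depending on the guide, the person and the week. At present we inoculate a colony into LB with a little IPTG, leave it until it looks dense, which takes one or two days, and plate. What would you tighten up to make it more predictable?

I'd replace the open-ended liquid induction first. Cells with a broken Cas9 or guide can take over during one or two days of growth, so your positive fraction probably reflects how early an escaper appeared.

Start from three fresh transformants, kept separate, and grow them for 16 hours at 30°C with antibiotic and no IPTG. Dilute to an OD600 of 0.05, grow to about 0.5, then plate serial dilutions on selective agar with and without IPTG. On plates, each escaper makes only one colony. If you supply repair DNA separately, fix its amount and allow about three hours for uptake before induction.

Before finalising the SOP, compare 0.1, 0.5 and 1 mM IPTG using a reliable guide and a non-targeting control. Adopt the lowest dose that edits well without harming the control. If direct plating yields too few edits, compare two, four and six hours of liquid induction and fix that time. Specify culture volume, shaking speed and single-use IPTG aliquots too.

For each run, include the reliable guide, record survival and screen 24 colonies, noting their sizes. High survival with few deletions suggests poor cutting or escape, while very few survivors suggests poor repair. Finally, have all three of you run the same guide side by side. Guides will still differ, so design two per target. If both are weak and Cas9 toxicity limits your dose, try about five times the growth-arresting IPTG concentration for one generation, then plate without IPTG. Cells can survive more Cas9 briefly, but the promoter may already be saturated, so check that editing improves.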